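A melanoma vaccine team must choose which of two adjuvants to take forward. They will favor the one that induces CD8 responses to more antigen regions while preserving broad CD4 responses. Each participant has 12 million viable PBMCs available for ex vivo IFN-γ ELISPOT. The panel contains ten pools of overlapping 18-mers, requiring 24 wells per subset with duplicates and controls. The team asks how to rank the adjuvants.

Spots arise when T cells see presented peptide, which bead-bound CD8 cells manage without added accessory cells. One anti-CD8 Dynabead separation therefore fills both 24-well assays at 500,000 starting PBMCs per well, while two depletions fill only half, understating breadth.

Plate the CD8 cells, beads attached, with 3.3 µg/ml per peptide, and the unbound CD4 fraction with 0.33 µg/ml. Sharing the low dose can hide CD8 responses, while the high dose or bead capture may cost two thirds of CD4 spots. Evidence is thin, so pilot this in known responders. Then rank adjuvants by positive pools per participant for each subset.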